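Is a coral that keeps its colour unharmed? The solvent dimethylformamide can make one species expel its digestive filaments, by a mechanism nobody knows, at doses that cause no bleaching or death. A test recording only those two outcomes passes the solvent. In general, an endpoint that needs a large or particular response misses effects that take any lesser form.

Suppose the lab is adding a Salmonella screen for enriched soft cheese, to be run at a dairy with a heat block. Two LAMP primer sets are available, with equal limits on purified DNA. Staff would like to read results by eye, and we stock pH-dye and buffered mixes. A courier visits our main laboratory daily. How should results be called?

Reading by pH dye would make detection depend on a sizeable downstream change, which a real but modest response may not deliver. Amplification is like the coral's stress, and the colour switch like its bleaching, so the error would be to pass contaminated cheese. Unlike expelled filaments, however, hidden DNA cannot be seen by looking more closely. It takes another assay.

A pH-dye reaction can amplify and keep its starting colour. In shrimp extracts this can affect one primer set alone, even one that equals buffered LAMP on purified DNA. Treat it as possible in cheese, and adopt the dye as follows.

1. Spike replicate portions of target-free cheese with tenfold dilutions from 1 to 10,000 CFU, then enrich and extract normally.
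2. For each primer set, compare colour, a gel of the same reactions, and qPCR. Open tubes away from setup.
3. Flag any set with a poorer colour limit. A ladder without a colour change identifies readout failure.
4. Send colour-negative extracts for flagged or unvalidated sets to the main laboratory for qPCR before reporting.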